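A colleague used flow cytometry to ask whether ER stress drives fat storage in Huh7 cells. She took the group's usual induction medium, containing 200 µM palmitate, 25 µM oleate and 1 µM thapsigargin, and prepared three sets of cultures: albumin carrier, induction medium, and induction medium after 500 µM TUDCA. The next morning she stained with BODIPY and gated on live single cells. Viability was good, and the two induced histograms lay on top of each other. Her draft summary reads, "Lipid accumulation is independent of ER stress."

The summary goes beyond these data. A palmitate dose that gives the largest fluorescence shift can conceal chaperone rescue completely, even in viable cells, and this applies to a cytometer as much as to a microscope. She also has no sample given fatty acids alone, so she cannot tell how much of the shift thapsigargin caused. It could be less than half.

The repeat should be built around a palmitate titration of 0, 50, 100 and 200 µM. Oleate should remain at 25 µM so that the cells have something to store. Every concentration needs cultures with and without 1 µM thapsigargin, each with and without prior addition of 500 µM TUDCA. Carrier, TUDCA alone and thapsigargin alone bring the total to 19 conditions, or 57 tubes from triplicate cultures. The two lowest concentrations should be named in advance as the main tests.

After 18 hours, she should record median fluorescence on a linear scale for fatty acids alone (F), fatty acids with thapsigargin (S), and that combination with TUDCA (R). At each concentration, (S − F)/S gives the portion owed to the stressor, and (S − R)/(S − F) gives how much of that portion was prevented. The second ratio becomes unstable as S approaches F. She should select the smallest load with a convincing separation and confirm rescue there on separate days. The useful range is not established for her cells and albumin ratio.

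She should also compare live-cell yields and see whether TUDCA dims the cultures that lack thapsigargin. Extra wells harvested near 4 hours will show whether it suppresses CHOP and spliced XBP1, without which a negative result means little. Obeticholic acid at 20 µM, given 24 hours ahead, is a reasonable positive control because it can lower lipid even in the full medium.

If rescue appears only with little palmitate, she can report support for an ER stress contribution in that range, while noting that TUDCA has additional effects.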